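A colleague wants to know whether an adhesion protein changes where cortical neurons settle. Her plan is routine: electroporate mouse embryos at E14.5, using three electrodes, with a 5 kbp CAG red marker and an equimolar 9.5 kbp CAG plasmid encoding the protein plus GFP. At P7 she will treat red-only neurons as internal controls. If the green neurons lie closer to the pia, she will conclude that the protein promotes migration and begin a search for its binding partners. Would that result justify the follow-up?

Plasmids of different sizes label partly different neurons when co-electroporated into embryonic mouse cortex. The larger labels later-born, superficial neurons, and the smaller labels both those and deeper ones, despite a shared promoter and equal molarity. Cells expressing only the smaller plasmid average about 30–40 μm deeper than cells expressing both, although the distributions overlap heavily.

She should therefore expect her green neurons to lie nearer the pia even if the protein does nothing. Her red-only controls are enriched for earlier-born cells, and adding animals will only make that misleading difference more convincing. Matching plasmid sizes largely prevents the segregation, so I recommend this revision.

1. Bring the red marker up to 9.5 kbp with noncoding DNA outside its expression cassette. This is the change that matters most.
2. Build a GFP control plasmid that lacks the adhesion protein and is also 9.5 kbp. An ordinary empty vector would be shorter and would bring the bias back.
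3. Prepare two equimolar mixes, the marker with the test plasmid and the marker with the control, at 2 μg/μL per plasmid. Keep the DNA on ice and check it uncut on a gel.
4. Inject each mix into the lateral ventricle of separate E14.5 littermates. With two negative electrodes at the sides and the positive above the target, deliver six 35 V pulses of 50 ms, 1 s apart.
5. At P7, measure distance from the pia for double-labeled neurons in the same cortical area, and calculate a mean for each brain.
6. Compare test brains with control brains. The remaining red-only cells no longer serve as the control group.

A superficial shift in the original design would not justify the follow-up. She should make the two 9.5 kbp plasmids now, and base the decision about binding partners on the comparison with the size-matched GFP control.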